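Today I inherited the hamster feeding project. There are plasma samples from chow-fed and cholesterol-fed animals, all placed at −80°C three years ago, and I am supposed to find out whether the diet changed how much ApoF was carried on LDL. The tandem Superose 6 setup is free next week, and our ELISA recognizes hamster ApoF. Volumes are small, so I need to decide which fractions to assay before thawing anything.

My first thought was to assay just LDL, but three years is too long for that. In human plasma, ApoF drifts off LDL in the freezer and elutes around 96 kDa, leaving very little behind. If hamster ApoF does likewise, I could miss a diet effect entirely.

I will therefore assay continuously from before LDL to after albumin, locating LDL by cholesterol and the smaller species with standards. After cutting the profile at its valleys, I will total concentration times volume per peak. My estimate will be **the LDL peak plus the 96 kDa peak, divided by the plasma volume loaded**. I will omit the HDL-associated complex, about 470 kDa in humans, because it seems to stay put.

I cannot assume that this sparse human evidence transfers. I need fresh hamster plasma from both diets to confirm that the small peak is absent before storage. My peaks should also account for about 90% of whole-plasma ApoF.

If I pool animals with similar lipids within a diet, each pool counts once. I will call the results reconstructions.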